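An extraction can remove a weakly attached component and leave no sign that it was ever present. Consider mildly heated yeast, in which a protein forms visible clusters yet is absent from granules collected by breaking and centrifuging the cells. Standard markers are recovered, so the preparation looks sound. The protein probably detaches during breakage, since crosslinking first can retain it. Durable controls cannot certify delicate associations.

Exercise.

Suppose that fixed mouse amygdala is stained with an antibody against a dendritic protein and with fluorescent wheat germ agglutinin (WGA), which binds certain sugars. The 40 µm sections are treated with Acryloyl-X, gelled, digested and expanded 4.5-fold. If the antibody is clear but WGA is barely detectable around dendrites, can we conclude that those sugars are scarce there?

Solution. The argument infers absence after a destructive step, using a different molecule as its control. Such steps deplete the least secure molecules most. The antibody matches the granule markers, and WGA matches the missing protein, so the sugars could be badly underestimated. The conclusion does not follow.

Specifically, Acryloyl-X anchors through lysines, and WGA's scarcity of them probably accounts for its poor retention. Because results vary among laboratories, test for loss by comparing integrated, background-subtracted WGA signal in the same anatomical volume before and after expansion.

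As with yeast, stabilize first, but here use a carrier with its own anchors. Suggested starting conditions are 5–20 µg/mL biotinylated WGA overnight, a wash, and 10–20 µg/mL acrylamide-modified streptavidin overnight before gelation. After digestion, remove the protease and add 1 µM biotin-coupled fluorophore. Include a section without WGA to reveal endogenous biotin and nonspecific binding.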